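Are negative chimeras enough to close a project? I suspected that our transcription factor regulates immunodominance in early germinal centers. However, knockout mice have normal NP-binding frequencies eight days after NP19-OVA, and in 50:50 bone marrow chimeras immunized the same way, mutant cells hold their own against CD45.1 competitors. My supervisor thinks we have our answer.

Best answer: Not yet. Chimeras ask which genotype wins, whereas you care which specificity wins. Moreover, both experiments used antigen so heavily haptenated that NP had almost no opposition.

Reduce the loading until wild-type mice show both NP and OVA binders. Pick two batches with opposite hierarchies, usually around three and nine haptens per OVA. Give each to knockouts and controls, stain germinal centers for both specificities, and compare the usual winner divided by the usual loser, mouse by mouse. Losing a brake on immunodominance should increase that ratio whichever antigen leads.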